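Dried blood cards are meant to preserve a sample until metabolites such as NAD+ can be measured. Yet NAD+ falls on the card and can rise in frozen water extracts, probably because enzymes survive drying. Storage history thus enters the reading.

Binding assays in cell extract have a similar weakness. Over hours in the cold, a truncated protein may be degraded, possibly by the proteasome, while its full-length counterpart survives, mimicking a binding defect. Both methods wrongly treat waiting time as inert.

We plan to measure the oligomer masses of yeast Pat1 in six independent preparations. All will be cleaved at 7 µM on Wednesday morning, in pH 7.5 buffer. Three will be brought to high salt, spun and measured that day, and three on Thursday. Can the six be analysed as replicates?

Thursday's tubes are the stored cards or the long incubation. Their condensates will have matured, probably by rearranging, and will be harder to recover. Differences in what remains soluble could be mistaken for variation between preparations. No enzyme is implicated, so the solution lies in timing and buffer.

Equal timing alone would leave all six poorly recovered, since Pat1 condenses at submicromolar levels and resists salt and glycerol. It dissolves in arginine, needing less at one hour than at one day. First screen 0 to 750 mM pH-adjusted arginine on fresh condensates, comparing spun and unspun samples on a gel. Then keep each preparation tagged until its measurement day, stagger the cleavages, and add the lowest sufficient dose at the same interval, under an hour. Match residual arginine across all six measurements.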